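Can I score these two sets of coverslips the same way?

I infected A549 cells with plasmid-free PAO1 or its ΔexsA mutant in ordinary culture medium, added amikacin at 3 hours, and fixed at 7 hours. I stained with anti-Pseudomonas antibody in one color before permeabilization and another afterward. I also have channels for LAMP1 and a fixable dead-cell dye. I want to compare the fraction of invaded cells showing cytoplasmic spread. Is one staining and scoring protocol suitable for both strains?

Yes, use one protocol for both.

Identical labeling can mislead in the live version of this experiment, where the bacteria carry pBAD-GFP and receive arabinose. That induction can reduce type III secretion and cytoplasmic spread in wild type, while ΔexsA remains vacuolar regardless, so the gap between them tends to shrink. In that setting, you would give wild type a secretion-promoter reporter instead.

Your bacteria carried no plasmid, grew in ordinary medium, and were labeled after fixation. The label cannot have changed where they went. Antibody staining also detects bacteria whose secretion system stayed off, which the reporter would miss.

Acquire both sets with the same settings and code the filenames so that you score blind. Treat bacteria with both colors as extracellular, and those with only the second color as intracellular. Exclude host cells positive for the dead-cell dye, and use LAMP1 to help distinguish vacuolar clusters from dispersed bacteria. For each independent infection, divide the number of cells showing spread by the number of invaded cells scored, then compare the strains.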